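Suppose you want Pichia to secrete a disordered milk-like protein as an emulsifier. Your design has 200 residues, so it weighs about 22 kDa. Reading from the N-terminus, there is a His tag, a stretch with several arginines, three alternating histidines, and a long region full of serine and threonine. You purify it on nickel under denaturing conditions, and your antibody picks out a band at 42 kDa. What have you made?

Look at where those arginines sit. One cut there separates the tag from both the histidines and the region that yeast will O-mannosylate. The sugars can slow that fragment enough to put it well above the intact protein's calculated mass. And it can copurify without its tag, even in guanidine. We think native histidines do that, though you would have to mutate them to know. So all your observations fit a fragment.

Begin by marking those features on your sequence, including every exposed lysine and arginine, because yapsins need only one basic residue.

Next, blot for the tag and the target side by side. If you can, move the tag to the other end and repeat. If your band shows only the C-terminal tag, suspect a missing N-terminus. Look at a stained gel too, since little pieces can escape a blot.

Now comes the step that matters most. Send every major band for Edman sequencing, even the top one, and allow for mixed starts. If a band began at residue 81, it could hold at most 120 residues. At 110 daltons each, that is about 13 kDa, wherever it runs. Mass spectrometry with a nonspecific cleavage search confirms identity, but it can miss glycopeptides, and leader peptides may come from minor species.

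Then test for sugar with periodic acid–Schiff stain and broad-specificity α-mannosidase, including an enzyme-only lane. PNGase F leaves O-glycans in place. If you have no N-glycosylation sites, staining plus a downshift supports O-mannosylation. Don't read length from that shift, because digestion may be partial and the enzyme may carry proteases.

Finally, purify again with protease inhibitors. The same pattern points to cutting before purification. If you try a knockout strain, resequence, because another protease may cut nearby.

Your answer must explain the start, both blots, resin binding and the small pieces. Until you have evidence for both ends, say that the band may be truncated.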